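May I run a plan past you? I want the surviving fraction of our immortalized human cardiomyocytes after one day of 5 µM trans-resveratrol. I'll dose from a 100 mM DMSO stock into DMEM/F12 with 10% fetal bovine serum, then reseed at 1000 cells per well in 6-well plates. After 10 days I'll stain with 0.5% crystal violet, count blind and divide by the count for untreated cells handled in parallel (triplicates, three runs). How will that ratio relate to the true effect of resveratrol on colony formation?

I'll start with the solvent, since the comparison is with untreated cells. Going from 100 mM to 5 µM is a 20,000-fold dilution, leaving 0.005% DMSO. Effects on growth generally need several tenths of a percent or more, and even the customary 0.1% limit is twenty times this dose. I can't see one day at that level measurably changing colony numbers. A matched vehicle control would be tidy, but its absence shouldn't move the answer.

Next I wonder what the medium does to the compound. Resveratrol binds serum albumin, can isomerize in light and can oxidize in bicarbonate medium, producing some peroxide. At only 5 µM, with serum and the pyruvate normally present in DMEM/F12, I would expect too little peroxide to matter. Albumin binding is simply part of exposure in 10% serum. A fresh dilution, made through an intermediate step and kept out of strong light, should deliver the intended treatment.

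Then there are the harvest, plastic and stain. Trypsinization and sparse plating cost some colonies, but that loss is shared by both groups and cancels in the ratio. Crystal violet comes after growth has finished, and immortalized cells can divide to form colonies. Reseeding equal numbers does omit any cells that detached during treatment. That would matter with substantial acute killing, which I don't expect at this mild dose, and the cell counts at harvest would reveal it.

I therefore expect the ratio to be a fair estimate of resveratrol's true effect on colony formation per reseeded cell under these conditions, with no appreciable contribution from DMSO. A ratio of 0.8, for example, would mean about 20% less colony-forming ability, and a ratio near 1 would mean little lasting effect. The plan can go ahead as described.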